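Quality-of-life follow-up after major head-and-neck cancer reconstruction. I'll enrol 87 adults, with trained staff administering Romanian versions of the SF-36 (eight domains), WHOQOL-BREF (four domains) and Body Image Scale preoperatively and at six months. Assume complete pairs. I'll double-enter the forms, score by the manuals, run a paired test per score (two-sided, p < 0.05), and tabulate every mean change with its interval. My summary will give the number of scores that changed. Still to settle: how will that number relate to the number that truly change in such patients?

Let's start with what we would see if nothing changed. Thirteen tests at 0.05 give an average of 0.65 false positives, with about a 49% chance of at least one if the tests were independent. These scores overlap, so chance findings can cluster, but that average stays the same. Only unchanged scores can give false positives, however, and major head-and-neck surgery is likely to move pain, function, social life and appearance. If three or four scores were truly unchanged, we would expect only about 0.2 false positives, far too few to inflate the count much.

Now let's ask what could hide a change. Each test responds to the mean change relative to the spread of individual changes. With 87 pairs, we have roughly 80% power for a shift of 0.3 standard deviations of those differences, and over 99% for 0.5. At 0.2, power is only about 45%. We should therefore catch nearly all moderate or large changes while missing some small ones, particularly on coarse scales such as the SF-36 role domains. For illustration, ten real changes detected with 85% average power would give us eight or nine significant scores.

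So we should expect the number to be reasonably close to the number of scores whose means truly change, and more likely a little below it than above. Your plan stands. Report it as the number of changes detected among 13 related scores, and let the intervals show what the nonsignificant ones could still conceal.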